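Antibody mapping by electron microscopy is meant to show which sites on an influenza protein a vaccine boosts. It can miss some, possibly because weakly bound antibody fragments drop off during purification.

Native gels are meant to show whether protein complexes are whole. Yet a chemically cross-linked complex can split there while staying assembled in solution, possibly because the reagent weakens a contact. Both procedures may undo what they should report.

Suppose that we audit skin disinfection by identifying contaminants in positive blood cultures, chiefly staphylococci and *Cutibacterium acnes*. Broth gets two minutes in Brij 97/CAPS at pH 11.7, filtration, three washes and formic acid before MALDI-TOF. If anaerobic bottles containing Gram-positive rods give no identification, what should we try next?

Here too, a treatment precedes the measurement, and its most susceptible contents may disappear. Filtration corresponds to purification, and vulnerable bacteria to weak binders, so the audit could undercount contamination. Unlike the split complex, lost cells leave nothing to rescue, and stronger extraction won't help.

This preparation can prevent identification of *C. acnes*, despite its thick wall, and often of *Neisseria meningitidis*, reportedly by lysing them so that filtering removes them. Identify the rods from anaerobic subculture of untreated broth. Laboratories' results are mixed and wall type is unreliable, so test each audited species in seeded blood bottles, with *Escherichia coli* as a positive control.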